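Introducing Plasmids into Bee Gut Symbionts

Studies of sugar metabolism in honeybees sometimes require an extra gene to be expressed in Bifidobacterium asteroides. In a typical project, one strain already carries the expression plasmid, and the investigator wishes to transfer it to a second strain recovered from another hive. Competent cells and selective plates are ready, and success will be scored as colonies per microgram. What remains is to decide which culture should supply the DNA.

The DNA should come from dam⁻ dcm⁻ E. coli. Extracting it from the first bee strain is convenient, but restriction and methylation differ between strains of one species. Foreign methylation may give no protection and can even lower the yield below that of unmethylated plasmid, though how commonly is unclear. Transform the verified construct into the dam⁻ dcm⁻ host, purify it, and electroporate that preparation. Reserve bifidobacterial donors for cases where they derive from the recipient and retain its methylation, or where methylome data or a side-by-side transformation establish compatibility.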